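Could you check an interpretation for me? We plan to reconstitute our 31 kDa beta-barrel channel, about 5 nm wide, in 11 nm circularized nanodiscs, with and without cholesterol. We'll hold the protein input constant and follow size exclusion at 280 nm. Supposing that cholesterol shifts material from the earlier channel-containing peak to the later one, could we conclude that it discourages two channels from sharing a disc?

You would be reading composition from how fast something travels. Different assemblies can travel alike, and the expected one usually gets the credit. Microbiologists meet this when a circular plasmid, once cut open, runs on top of a linear one and is taken for it.

Your later peak sits where you expect a small, single-channel disc, but a compact pair can sit there too. You might report that cholesterol reduces sharing when it increases it.

For this channel and scaffold, two-copy discs come off after one-copy discs, probably because the extra barrel replaces lipid inside a fixed belt. It adds 31 kDa while displacing roughly 45 kDa. One-copy 9 nm discs won't help as a marker, since the pairs co-elute with them. Cholesterol could also alter disc size, so collect both peaks separately under both conditions and count barrels in cryo-EM class averages. Cross-check on calibrated gels, where copies per disc equal twice the channel-to-scaffold molar ratio, and only then interpret the shift.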